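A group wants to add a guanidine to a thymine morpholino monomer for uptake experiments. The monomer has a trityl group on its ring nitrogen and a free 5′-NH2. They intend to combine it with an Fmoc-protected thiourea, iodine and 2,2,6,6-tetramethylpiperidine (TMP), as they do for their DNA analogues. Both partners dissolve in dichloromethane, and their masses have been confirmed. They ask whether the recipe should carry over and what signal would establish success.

Keep the iodine and TMP recipe, and look for a neutral mass 33.99 Da below the sum of the two partners. Both conclusions come from tracing the thiourea's central carbon.

Desulfurization costs one sulfur and two hydrogens, or 33.99 Da, and leaves that carbon in an electrophilic carbodiimide. Each available amine then claims a share proportional to its concentration multiplied by its rate constant. At any moment, therefore:

rate of adduct formation / rate of product formation = k(TMP)[TMP] / (k(partner)[partner]).

This ratio becomes troublesome when the partner is a secondary morpholino ring NH. TMP adducts are then the chief side products, and the cure is abundant N-ethylmorpholine, a tertiary base. In this monomer, though, the ring nitrogen is blocked by trityl. The attacking group is the primary 5′-amine, which reacts much faster than hindered TMP and keeps the ratio small.

Use the customary amounts in dry solvent, stir at room temperature until the thiourea is spent, and verify the calculated mass. Then remove leftover iodine with thiosulfate and purify as normal.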